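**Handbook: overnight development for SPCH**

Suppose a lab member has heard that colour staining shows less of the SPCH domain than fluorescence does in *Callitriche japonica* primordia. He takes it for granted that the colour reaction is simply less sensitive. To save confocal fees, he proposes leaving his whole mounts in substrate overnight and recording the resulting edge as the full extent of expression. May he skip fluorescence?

He must validate the shortcut first. Sensitivity is only one possible explanation, and extra time might not address differences in stage, antibodies or optics.

1. Hybridize one size-matched batch by the fluorescence protocol, to hold stage and preparation constant.
2. Divide it among normal colour, overnight colour and tyramide fluorescence with clearing and confocal imaging, to see what time alone recovers.
3. Include sense controls throughout, because background can mimic expression.
4. Adopt overnight staining if it matches fluorescence with a blank control. If apical cells appear only by fluorescence, map them that way.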